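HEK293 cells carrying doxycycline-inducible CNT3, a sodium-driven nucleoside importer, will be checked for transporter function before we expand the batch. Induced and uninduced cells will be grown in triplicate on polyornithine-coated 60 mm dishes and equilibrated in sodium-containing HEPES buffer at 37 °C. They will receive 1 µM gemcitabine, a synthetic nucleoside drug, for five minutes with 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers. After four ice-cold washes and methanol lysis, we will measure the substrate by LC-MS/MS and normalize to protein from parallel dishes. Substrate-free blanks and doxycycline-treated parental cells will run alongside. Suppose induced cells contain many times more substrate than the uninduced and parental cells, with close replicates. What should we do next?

Gemcitabine does not stay unchanged once it enters a cell. Deoxycytidine kinase phosphorylates it, and cytidine deaminase can convert it to difluorodeoxyuridine, so LC-MS/MS of the parent drug will miss some of what was imported, even within five minutes. That would matter for an absolute transport rate. Here, however, metabolism removes signal, and it could create a large false difference only if the controls destroyed the drug far faster than the induced cells. The uninduced cells are the same line, and the treated parental cells cover effects of doxycycline, so that explanation is implausible.

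Drug could also escape during the incubation or washes. Dipyridamole blocks the equilibrative carriers that offer the main way out, while largely sparing CNT3, and ice-cold washing slows whatever transport remains. Any leakage would tend to shrink the excess in induced cells. Likewise, sodium entering with the substrate could weaken the driving gradient, but uptake from a 1 µM solution is a tiny load for the sodium pump at 37 °C, and any rundown would again understate activity.

Residual medium or drug bound to the coating could add signal without any transport. Four washes dilute that carryover heavily, and it should be similar across identically coated dishes, so it would not follow induction. Substrate-free blanks cover interfering peaks from the cells themselves.

Normalization depends on parallel dishes representing the assayed ones, and HEK293 cells can detach during washing. Polyornithine limits that loss, however, and a manyfold artifact would require most cells to disappear consistently from both control groups while the induced cells stayed attached. Such a loss would be visible and would be unlikely to give close replicates.

None of these effects offers a credible alternative explanation for a large, reproducible accumulation that depends on both the transgene and its induction. The result would show with high confidence that the cells express functional, inducible CNT3, which is all this check needs to establish. Go ahead and expand the batch as planned.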